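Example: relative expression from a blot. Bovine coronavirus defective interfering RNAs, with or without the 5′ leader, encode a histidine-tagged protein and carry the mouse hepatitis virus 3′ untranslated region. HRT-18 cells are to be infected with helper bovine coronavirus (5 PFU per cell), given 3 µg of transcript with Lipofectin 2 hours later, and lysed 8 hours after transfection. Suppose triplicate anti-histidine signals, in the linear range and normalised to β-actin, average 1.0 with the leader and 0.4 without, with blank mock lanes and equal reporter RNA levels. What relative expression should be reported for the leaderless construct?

Report a relative expression of 0.4, or 40% of the leader-containing construct. This is a 60% reduction, or 2.5-fold less tagged protein, at 8 hours after transfection.

The value is the mean normalised signal without the leader divided by the mean with it, 0.4/1.0. Because the signals lie in the linear range, their ratio can be read as a ratio of protein amounts. Both constructs encode the same tagged protein, so antibody binding, transfer and protein stability should be alike. Normalising to β-actin corrects for loading, and the blank mock lanes support assigning the band to the reporter.

The main thing that could complicate the comparison is the amount of template. A defective interfering RNA can be amplified by the helper virus, and removing its leader might reduce its replication or stability, giving less protein simply because there is less RNA. Unequal transfection could do the same. Here, however, reporter RNA levels are equal, so dividing by RNA abundance leaves the ratio at 0.4. The mouse hepatitis virus 3′ untranslated region, helper dose and harvest time are common to both constructs and need no correction.

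The result therefore indicates that the leader is not essential for expression of this construct in infected HRT-18 cells, but increases the protein obtained per reporter RNA, consistent with more efficient translation. Show the three replicate values and their standard deviation beside each mean, and state the result as follows: "The leaderless construct expressed the tagged protein at 40% of the level of the leader-containing control, with equal reporter RNA levels."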